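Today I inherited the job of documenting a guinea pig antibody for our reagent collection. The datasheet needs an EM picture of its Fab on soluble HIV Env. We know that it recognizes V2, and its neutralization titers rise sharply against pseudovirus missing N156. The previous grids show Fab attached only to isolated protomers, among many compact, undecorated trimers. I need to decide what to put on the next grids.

I shouldn't label this a trimer breaker yet. Those titers suggest it needs occluded-open Env, still assembled but with V2 more exposed, so repeating the closed antigen would probably fail. I'll remove the apex-stabilizing glycan with N156Q, retaining N160 and other stabilization, which could bring whole complexes into view. Because some N156 mutants bind PGT145 poorly and form more non-native particles, I'll test binding before choosing that column and see intact trimers by EM before adding Fab. Evidence is slim, so I'll run the parent alongside and change strains if necessary.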